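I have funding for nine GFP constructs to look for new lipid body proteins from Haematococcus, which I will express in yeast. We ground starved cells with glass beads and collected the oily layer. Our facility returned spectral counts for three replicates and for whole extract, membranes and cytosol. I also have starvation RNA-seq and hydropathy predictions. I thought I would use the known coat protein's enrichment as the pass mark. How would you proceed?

I would drop that pass mark and choose mainly by abundance. With a crude isolation, a real coat protein may be no more concentrated in the oily layer than in any control. Your material is still usable if that protein is plentiful and droplets stain intact.

1. Require two peptides and presence in all three replicates.
2. Express count per unit length as a fraction of each sample's summed values, then average. Take ratios to each control and mark absences.
3. Shortlist on any single ground: top-decile abundance, enrichment exceeding tenfold over any control, exclusive detection, induction exceeding fivefold, or lipid-related homology.
4. Discard obvious contaminants and give most constructs to the most abundant remaining proteins. Enrichment over all controls settles close calls, but include two or three abundant, unenriched proteins, ideally coat-like ones.

Don't let RNA-seq lift scarce proteins or hydropathy exclude plentiful ones. This advice has a small evidence base, so score each construct against a neutral lipid dye. Expect a minority to succeed, and remember that yeast may lack necessary binding partners.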